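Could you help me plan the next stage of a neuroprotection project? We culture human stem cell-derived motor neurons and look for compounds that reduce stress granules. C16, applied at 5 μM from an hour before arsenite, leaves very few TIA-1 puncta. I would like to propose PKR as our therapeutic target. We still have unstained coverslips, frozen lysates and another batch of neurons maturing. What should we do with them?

Use the coverslips to find out where HuR is before committing to PKR. Your regimen can suppress granules despite full eIF2α phosphorylation, so kinase specificity is a poor guide. C16 resembles actinomycin D in shifting HuR and TIA-1 out of the nucleus, possibly supplying enough protein to keep released mRNA dispersed. That association comes from rat kidney cells and needs checking in neurons.

Divide mean nuclear HuR by mean cytoplasmic HuR in each cell body, and look for a fall against vehicle. Costain endogenous YB-1, because diffuse TIA-1 could obscure your puncta. Score total granule area × (mean granule intensity − surrounding cytoplasmic intensity).

Next, measure phospho-eIF2α in the lysates. If it holds steady, C16 is acting beyond or alongside that signal.

In the new neurons, include unstressed C16 wells, vary concentration and lead time, and graph granule score against the HuR ratio. Add a PKR knockdown. I would pursue PKR only if granules also decline after knockdown, or after verified inhibition that leaves HuR in place.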